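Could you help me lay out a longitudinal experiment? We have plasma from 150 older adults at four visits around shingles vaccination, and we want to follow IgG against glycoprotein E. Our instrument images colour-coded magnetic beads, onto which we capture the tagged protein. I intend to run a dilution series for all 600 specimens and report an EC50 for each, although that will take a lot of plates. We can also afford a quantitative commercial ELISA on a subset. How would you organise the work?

Start with a pilot to choose the readout. EC50 works when extra antibody slides a curve sideways beneath a fixed ceiling. On beads, however, different specimens can have plateaus orders of magnitude apart. If vaccination mostly raises a participant's curve, its midpoint could barely move and you would miss the response.

1. Pick pilot specimens from before and after vaccination to cover weak and strong responses. Run eight fourfold dilutions from 1/25, with antigen-free beads in each well.

2. Plot all the curves together without converting them to percent of maximum. This plot matters most. If they flatten at very different levels, you need a measure that retains height, and you should not fit a common upper plateau. If they reach the same level and differ mainly in position, your EC50 plan is reasonable.

3. Subtract the antigen-free signal and calculate the area under each curve (AUC) against log dilution, keeping the limits identical.

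4. Calculate log(antigen-bead signal / antigen-free signal) at one dilution that gives nearly maximal signal and tight replicates. Try 1/100 first, since more concentrated plasma can be noisier and can suppress signal through a prozone effect. Being near its own plateau does not disqualify a specimen. If strong specimens all meet one bead or camera ceiling, though, dilute them further.

5. Titrate a positive plasma pool on every plate, now and in the main run, to follow drift and permit calibration to a reference standard.

6. Spend your ELISA budget on the pilot specimens. Calculate the Spearman correlation of ELISA values with AUC, the single-dilution ratio and EC50, and inspect the plots for flattening among strong responders.

If one dilution does as well as AUC, use it for the remaining specimens and save most of your plates. The evidence comes from one format in one laboratory, so do not skip the pilot. Even good agreement supports only semiquantitative comparisons, and a doubled signal need not mean doubled antibody.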